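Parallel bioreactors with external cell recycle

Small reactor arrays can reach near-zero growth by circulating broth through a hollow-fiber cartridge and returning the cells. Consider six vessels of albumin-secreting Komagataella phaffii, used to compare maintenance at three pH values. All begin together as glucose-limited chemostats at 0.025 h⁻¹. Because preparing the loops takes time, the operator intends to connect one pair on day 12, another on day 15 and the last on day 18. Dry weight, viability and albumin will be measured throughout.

The biomass curves from such an array arise as retained cells share a fixed glucose supply, until maintenance consumes nearly all of it. With negligible death and production, viable biomass approaches D × CS/mS, the perfusion rate times feed glucose concentration divided by maintenance.

Wherever the filter sits, that maintenance depends on how the cells adapt, which can depend on their time in the chemostat. For this yeast, about a week more can mean nearly twice the maintenance, roughly half the plateau and poorer survival. Passing five volume changes only assures medium washout. The staggered connections could thus create an apparent pH effect.

Stagger the inoculations instead. Start each chemostat about 280 hours, or seven volume changes, before its loop will be ready, confirm steady state, and connect on time. Fit maintenance vessel by vessel, allowing for dead cells and albumin production, and analyze late connections separately.

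The effect is documented only narrowly, with no established threshold. To learn how much slack the array tolerates, replicate two or more durations at a single pH.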